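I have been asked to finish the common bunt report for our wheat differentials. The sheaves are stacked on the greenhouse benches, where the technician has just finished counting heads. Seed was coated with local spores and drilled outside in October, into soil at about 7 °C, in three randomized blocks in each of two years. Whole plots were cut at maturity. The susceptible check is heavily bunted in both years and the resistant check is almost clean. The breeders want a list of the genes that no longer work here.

Before I apply the 10% cutoff, I need to know where these plants spent their early life. Inoculated seedlings given weeks of constant cold and then raised indoors can exceed that cutoff even when their resistance holds outside. If that were their history, I would have to leave the failures unconfirmed until I had field results.

These plants were drilled outdoors in autumn and stayed there until they were ripe. The greenhouse was only a place to count them, so I can read the scores in the usual way.

For each plot I will calculate 100 × bunted heads / total heads, making sure that a single bunted spikelet was enough for a head to count. I will also confirm that the susceptible check reached at least about 50%, since light infection would make passes doubtful. Genes whose lines exceed 10% in both years go on the list as overcome. Those at or below 10% in both years stay in use, and borderline or split results get another field season. The report will specify that it covers this local inoculum.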